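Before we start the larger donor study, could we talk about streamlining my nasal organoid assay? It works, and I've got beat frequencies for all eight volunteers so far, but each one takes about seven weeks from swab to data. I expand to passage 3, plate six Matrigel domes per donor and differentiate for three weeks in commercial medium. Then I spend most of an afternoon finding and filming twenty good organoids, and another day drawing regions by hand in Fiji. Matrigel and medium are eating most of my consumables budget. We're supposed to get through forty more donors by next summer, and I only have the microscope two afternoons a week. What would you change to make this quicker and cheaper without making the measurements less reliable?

I'd automate the analysis and cut the imaging first, since forty donors currently means forty days in Fiji and twenty weeks of microscope slots. Write a macro that finds moving pixels by temporal standard deviation and takes their median Fourier peak per organoid. Validate it against your hand-drawn results.

Next, resample your eight donors' data using five, ten and fifteen organoids each. If ten keeps donor means within about 0.5 Hz, film ten. Locate them beforehand on your culture microscope, using fixed selection rules, and aim for two or three donors per session at constant temperature.

If good organoids are scarce, check whether the rest are solid, which probably leaves little room for cilia. To open lumens, try four days in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, then 6 to 10 days in complete PneumaCult-ALI with 10 µM DAPT. This could save a week and much searching, but results vary between labs and beat frequency could shift.

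For cost, drop to three domes in separate wells of a 48-well plate, about 15 to 20 µl each with 250 µl medium. Try differentiating at passage 1 or 2, which could save one to two weeks.

If Matrigel still costs too much, pilot apical-out organoids in low-attachment plates. They differentiate without matrix and expose their cilia, but they rotate and need immobilising, and their frequencies may not match your existing data.

Compare old and new workflows in three donors, checking frequency and the fraction of all organoids beating, then fix the protocol. Keep your current differentiation if frequencies shift. Freeze cells at first passage and start four donors a fortnight, which gets all forty through in about six months with spare slots for repeats.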